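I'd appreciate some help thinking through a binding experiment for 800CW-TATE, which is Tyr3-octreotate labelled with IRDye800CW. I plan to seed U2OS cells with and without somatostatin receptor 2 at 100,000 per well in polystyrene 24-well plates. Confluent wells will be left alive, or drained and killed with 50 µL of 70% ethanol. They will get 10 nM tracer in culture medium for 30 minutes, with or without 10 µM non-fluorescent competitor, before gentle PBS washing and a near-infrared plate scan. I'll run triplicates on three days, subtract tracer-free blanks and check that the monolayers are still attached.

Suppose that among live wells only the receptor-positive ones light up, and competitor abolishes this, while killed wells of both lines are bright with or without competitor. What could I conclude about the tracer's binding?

Following the tracer from the medium, it could end up on receptors, on plastic, on or inside dead cells, or in the washes. Plastic is the first alternative to consider, since dye-labelled peptides can adsorb to polystyrene. To explain your result, though, adsorption would have to be strong only in the killed wells. The live receptor-negative wells are dark, the monolayers remain attached, and brief ethanol exposure is unlikely to make polystyrene much stickier. An ethanol-treated cell-free well would confirm this, but I'd expect little signal. Your tracer-free blanks already cover autofluorescence, which is low in this channel.

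Next, ethanol opens the membranes, so tracer can enter the cells and might simply linger through gentle washing. However, a small unbound peptide should diffuse out of a permeabilised monolayer within seconds to minutes, and a thin layer of trapped 10 nM solution holds very little dye. Bright wells after washing point to real retention, most plausibly on exposed, denatured intracellular proteins.

Finally, the scan reports the dye, so it can't tell you which part of the conjugate does the binding. Failure of a thousandfold excess of competitor argues against a saturable, high-affinity peptide site. The cyanine is the likely cause, since such dyes can accumulate in dead cells, but showing that would take a comparison with unreactive 800CW carboxylate and a differently labelled octreotate.

You could conclude that 800CW-TATE binds live cells specifically through somatostatin receptor 2, and also binds ethanol-killed cells by a receptor-independent route that 10 µM competitor doesn't block. Any residual receptor binding in killed cells could be hidden beneath that signal. Fluorescence in samples containing dead cells therefore can't be taken as receptor expression alone, although uptake in naturally necrotic tissue would need its own test.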